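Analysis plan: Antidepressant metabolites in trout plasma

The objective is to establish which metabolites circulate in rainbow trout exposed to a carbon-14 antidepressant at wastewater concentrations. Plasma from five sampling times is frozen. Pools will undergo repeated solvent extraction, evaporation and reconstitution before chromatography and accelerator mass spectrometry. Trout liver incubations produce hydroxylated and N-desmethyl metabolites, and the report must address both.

Untouched aliquots will be reserved before pooling, and the metabolite list will stay open until they are analyzed. Lengthy preparation can convert a hydroxylated metabolite into the expected N-desmethyl product while retaining the label. Neither recovery nor LC-MS of that extract would reveal this. Evidence is limited to one drug, so we will test it directly.

Aliquots from every time will receive one cold protein precipitation, without evaporation, followed promptly by high-resolution LC-MS alongside the full extracts. We will search for known metabolites and plausible breakdown products, including shifts from parent of +15.995 and −14.016 Da. Retention times and fragmentation will confirm identities.

Metabolite-to-parent signal ratios will be compared between preparations. Any loss will be investigated by taking blank plasma spiked with liver incubate through both procedures.

A metabolite seen only after minimal preparation will be listed as circulating but unquantified, pending a calibrated, stability-controlled assay. Its product's peak will be flagged as possibly representing both compounds. Interim reports will describe missing metabolites as "not detected in processed extracts."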